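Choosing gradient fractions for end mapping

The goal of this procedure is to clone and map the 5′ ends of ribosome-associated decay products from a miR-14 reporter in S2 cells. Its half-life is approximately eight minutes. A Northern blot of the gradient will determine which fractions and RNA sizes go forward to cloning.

Most people would begin with emetine alone, which leaves such fragments faint, so useful fractions could be discarded.

1. Start with about one half-life of actinomycin D (5 µg/mL), because a brief prior shutoff makes the fragments prominent.
2. Follow with ten minutes of emetine (100 µg/mL) to immobilize ribosomes. Record this with the map, as the proportion of ends formed during that incubation is unresolved.
3. Blot a site-mutant control to identify microRNA-dependent products.
4. Probe the 5′ and 3′ coding regions separately to locate truncated RNA, and clone from polysome fractions containing 3′-only species.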